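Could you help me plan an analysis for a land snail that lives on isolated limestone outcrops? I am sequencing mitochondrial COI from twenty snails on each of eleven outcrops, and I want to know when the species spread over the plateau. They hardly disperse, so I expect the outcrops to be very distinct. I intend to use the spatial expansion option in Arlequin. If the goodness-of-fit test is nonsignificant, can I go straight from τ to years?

Plot the observed mismatch distribution and the fitted curve on the same axes before converting anything. Do so for each outcrop with sequence variation, where your twenty snails are enough, and for the whole plateau. Search for a peak away from zero that the plateau curve fails to follow and that is also present within outcrops. An outcrop alone gives a jagged picture and may lack one peak, whereas the pooled plot is clearer but includes differences between outcrops.

The test cannot replace this inspection. In strongly structured grey mouse lemurs with two nonzero peaks, this model is accepted although it draws only one, and τ goes with the peak that dominates each site, giving severalfold differences in age. That is known for one mitochondrial locus in lemurs, and your plots will tell you whether the snails need the same care. If every recurring peak is captured, use τ in the customary way. If one is missed, continue as follows.

1. Present both peaks, with a table showing which one each outcrop's τ belongs to. Neither average the values nor treat them as the order in which outcrops were settled.

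2. Simulate one expansion after another before you interpret τ. A workable setup is SPLATCHE altered so that a first grid fills and 50 founders then start an empty second grid. Use 50 × 50 local populations with carrying capacity 50, migration rate 0.1 and growth rate 0.2. Set the times from your peaks and sample within single local populations.

3. Judge your histograms by eye against the mean and 95% envelope of 1,000 runs. Open some individual runs too, as a peak sometimes disappears. Agreement means only that two expansions are capable of giving your pattern, because you supplied the times. The older peak might instead mark the divergence of old lineages that later met.

4. Calculate provisional ages as mode × g/(2μL), using the peak's position, generation time in years (g), mutation rate per nucleotide per generation (μ) and sequence length (L).

In that case, publish an age range for each peak, spanning your outcrops and the plausible snail mutation rates.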